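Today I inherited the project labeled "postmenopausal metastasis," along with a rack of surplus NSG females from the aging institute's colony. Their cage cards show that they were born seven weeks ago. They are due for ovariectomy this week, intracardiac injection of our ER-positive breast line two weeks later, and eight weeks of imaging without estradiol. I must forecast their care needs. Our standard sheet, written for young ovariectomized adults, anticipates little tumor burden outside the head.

Do I need to warn the animal staff about heavy systemic disease? I would if these females were over a year old, because at that age ER-positive cells can flourish in the body as well as the brain despite ovariectomy and no supplement. The birth dates settle it, though. These mice will be only about four months old at the last scan, and removing ovaries does not make them aged hosts. Our sheet describes just such animals. I will submit its forecast, with the normal head and body scans and humane endpoints.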